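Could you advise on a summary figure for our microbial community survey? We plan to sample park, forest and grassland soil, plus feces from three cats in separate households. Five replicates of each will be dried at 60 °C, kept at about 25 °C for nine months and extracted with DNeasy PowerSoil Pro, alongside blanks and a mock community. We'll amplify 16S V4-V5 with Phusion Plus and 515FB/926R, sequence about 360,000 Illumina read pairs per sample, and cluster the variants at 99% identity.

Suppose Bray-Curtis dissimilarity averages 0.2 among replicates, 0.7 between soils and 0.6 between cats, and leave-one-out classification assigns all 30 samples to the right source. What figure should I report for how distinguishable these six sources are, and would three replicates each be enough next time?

Consider what a bacterium goes through in your oven. It has a short spell of warm, moist conditions as the sample heats, then passes its growth limit and loses its water. A gut anaerobe also meets oxygen and probably dies, while a spore may simply persist. Either way, its DNA stays in the sample, and that is what you measure. A large, wet lump could allow some heat-tolerant organisms to grow, but small portions should dry too quickly for much of a bloom.

Over the next nine months, provided the material stays dry, the cell cannot divide and its nucleases barely work. Its DNA accumulates some damage, but you need only about 400 intact bases. Uneven preservation and lysis could still shift the proportions of taxa. To hide your sources, though, that would have to erase their distinguishing taxa or make the same few dominate everywhere. Your supposed results show otherwise, since after all that handling, different sources remain at least three times as dissimilar as replicates. The profiles may differ from fresh material, but they retain their identity.

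The other limit is what a replicate represents. Repeated portions of one soil collection or stool show that you can recognise that source, without establishing how well you would recognise other forests or the same cat next year. That does not undermine your question about these six.

I would report 100% leave-one-out accuracy (30 of 30, against about 17% by chance), alongside the mean Bray-Curtis values of 0.2 within sources, 0.7 between soils and 0.6 between cats. With separation that large, three replicates each should be enough to distinguish the same sources under the same protocol. Keep five if you move on to subtler contrasts, such as neighbouring plots or cats sharing a home.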